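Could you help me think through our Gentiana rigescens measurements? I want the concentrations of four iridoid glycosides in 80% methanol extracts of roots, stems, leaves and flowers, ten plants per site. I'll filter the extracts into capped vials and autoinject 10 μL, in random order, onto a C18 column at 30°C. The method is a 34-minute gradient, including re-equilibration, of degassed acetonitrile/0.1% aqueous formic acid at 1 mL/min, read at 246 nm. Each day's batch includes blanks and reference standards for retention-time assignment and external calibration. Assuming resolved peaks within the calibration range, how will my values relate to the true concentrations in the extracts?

At a fixed wavelength and flow rate, the area of a resolved peak is proportional to the amount of compound injected. Each of your four glycosides absorbs differently at 246 nm, but calibrating each against its own standard accounts for that. Because standards and extracts pass through the same injector, column and detector, any constant error in injection volume or detector response also cancels.

The thing I would weigh is whether retention times or areas could wander enough, over so many 34-minute runs, to mislabel a peak or create a difference between samples. For misidentification, a peak would have to move by something like the distance to its neighbour. With the column held at 30°C, degassed and acidified solvents, and re-equilibration built into every run, shifts within a day should be roughly a few seconds. Fresh mobile phase or column ageing may move the peaks a little more between days, but that day's standards move with them.

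Areas should be similarly steady. An autosampler typically repeats a 10 μL injection to roughly 1% or better, capped vials limit evaporation, and daily calibration absorbs changes in response between batches. Random injection order means that any remaining drift adds a little scatter without systematically favouring one organ or site. That scatter should be far smaller than the differences among individual plants, which commonly run to tens of percent, and your blanks will reveal any carryover.

Your values should therefore closely match the true concentrations of all four glycosides in the extracts, to within roughly a few percent, with somewhat more scatter near the bottom of the calibration range. You can compare them directly across organs, sites and days.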